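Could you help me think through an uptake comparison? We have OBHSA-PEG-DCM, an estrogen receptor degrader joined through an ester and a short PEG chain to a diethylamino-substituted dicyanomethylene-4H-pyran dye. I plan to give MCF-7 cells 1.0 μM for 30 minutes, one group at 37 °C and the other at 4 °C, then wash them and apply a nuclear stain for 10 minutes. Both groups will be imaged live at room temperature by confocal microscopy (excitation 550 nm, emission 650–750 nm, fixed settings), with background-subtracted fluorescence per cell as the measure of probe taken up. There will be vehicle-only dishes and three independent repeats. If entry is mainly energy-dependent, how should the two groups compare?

I first check whether anything runs out. One millilitre at 1.0 μM holds a nanomole of probe, while roughly 100,000 cells occupy only about 0.2 μL. Even hundredfold accumulation would remove just 2% of the supply. Estrogen receptors might saturate, but they needn't limit total cellular dye.

Next I consider rewarming, since the cold cells spend at least ten minutes warming during staining and imaging. The free probe has been washed away by then, so they can internalise only what is already attached. That could move surface signal inward and add some background, but erasing the difference would require cold binding to rival 30 minutes of active uptake. That is unlikely if active entry dominates.

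Could ions, amino acids or oxidants change the brightness? To hide a severalfold uptake difference, they would have to alter emission severalfold between groups. These are the same cells, imaged in the same medium at the same temperature, and the dye has no dedicated chelating or sensing group. Its emission does depend on polarity and viscosity, so location or ester cleavage could shift the exact ratio, but probably not the direction.

I therefore expect clearly higher fluorescence per cell at 37 °C, plausibly severalfold as a rough estimate, with the 4 °C group dim but probably above vehicle. Cooling also slows passive membrane crossing, so this result would be consistent with energy-dependent entry without proving it. ATP depletion at 37 °C would test that more directly.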